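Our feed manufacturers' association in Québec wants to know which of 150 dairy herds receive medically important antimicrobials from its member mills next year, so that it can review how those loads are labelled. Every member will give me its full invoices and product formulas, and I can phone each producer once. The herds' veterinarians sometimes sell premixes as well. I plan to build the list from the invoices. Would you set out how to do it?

Your plan fits your question. Invoices leave a gap when the aim is to find every herd that obtains these drugs for feed by any route. Premixes sold by veterinarians bypass the mills, and a single interview can miss the same buyers, so that aim calls for veterinary prescriptions and sales. You are asking who receives the drugs from member mills. A clinic sale is outside that question, and you will hold the invoices for every delivery inside it.

1. Fix the start and end dates, and confirm that each mill's file covers the whole period.
2. Link customer accounts to herds, so that a farm buying from two mills or under two names is counted once.
3. Use the formulas to identify the active ingredients in each invoiced product.
4. Select deliveries containing a medically important antimicrobial. Set aside products that contain only an ionophore, which would otherwise swell the list with herds you aren't asking about.
5. List every herd with at least one selected delivery, along with the mill, product and date, so the association can locate the labels. Keep a delivery on the list whether or not a valid prescription accompanies it, because the herd received it either way.
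6. Use the phone calls, if needed, to settle unclear account names or addresses. If a producer mentions a premix from the clinic, it does not put that herd on this list.

Word the finding as "herds receiving medically important antimicrobials from member mills." That keeps readers from taking it for all herds that obtain the drugs, or as proof that the feed was eaten.

You have no need to collect clinic sales or to call this figure a minimum on their account. Build the list from the invoices and report it out of the 150 herds.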